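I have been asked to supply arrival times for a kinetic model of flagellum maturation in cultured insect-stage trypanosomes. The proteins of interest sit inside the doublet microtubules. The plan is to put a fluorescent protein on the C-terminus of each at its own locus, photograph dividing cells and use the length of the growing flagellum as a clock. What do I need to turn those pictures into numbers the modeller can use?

The model needs the timing of native proteins, and this plan gives me the timing of one fusion each. Those can differ. In procyclic Trypanosoma brucei, two related proteins of the ponticuli, which bridge the inside of mature doublets, concentrate in the old flagellum when tagged N-terminally. C-terminal tags disrupt that pattern. My proteins may be unaffected, but a falsely early arrival would distort the whole fit.

Would the other end simply give me the truth? For a component of a structure found in mature flagella, my best guess is that the fusion favouring the old flagellum is closer. Still, an N-terminal tag can alter timing as well, so I need the comparison.

First I will search existing image collections. Then I will make separate N- and C-terminal lines, preserving the native 3′ untranslated region (UTR) in the former. Both get mNeonGreen, since a slow fluorophore could add the same false delay to each.

I will select cells with one nucleus and two kinetoplasts and identify the new flagellum, which is posterior in procyclic T. brucei. For each flagellum I will calculate (summed signal − background) / length, then plot new divided by old against new flagellum length. Two curves near one support entry during growth. Two curves well below one support late addition, provided maturation is not limiting.

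If the curves split, could losing the native 3′ UTR be responsible? My guess is that it could, given its role in expression, though a tag that disturbs binding or a fusion that enters without assembling would fit too. A C-terminal line retaining that UTR would help separate regulation from tag interference.

I will give the modeller timings on which both ends agree, and hold back the rest until antibody staining or electron microscopy of untagged cells resolves them.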